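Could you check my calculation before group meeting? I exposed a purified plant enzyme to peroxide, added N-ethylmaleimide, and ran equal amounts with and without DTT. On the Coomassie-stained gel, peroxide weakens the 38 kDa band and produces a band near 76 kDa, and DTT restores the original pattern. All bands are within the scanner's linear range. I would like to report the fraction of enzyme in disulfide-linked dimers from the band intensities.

A fading monomer band can mislead on an immunoblot, where oxidation may stop the antibody from recognizing protein that is still at monomer size. You detected yours with Coomassie, which needs no epitope and stains oxidized and reduced protein about equally, so ordinary densitometry is appropriate.

Subtract local background in the non-reducing lane and calculate dimer/(dimer + monomer). Staining follows mass, so this gives the fraction of subunits in dimers without any factor of two. Do the same for untreated enzyme, and report both values with their spread across replicates.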